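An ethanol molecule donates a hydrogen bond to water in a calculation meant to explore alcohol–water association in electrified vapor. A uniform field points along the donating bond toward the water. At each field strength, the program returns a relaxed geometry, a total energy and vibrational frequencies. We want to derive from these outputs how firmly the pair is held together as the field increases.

Each aligned molecule has energy E(F) ≈ E(0) − μF − ½αF², with dipole μ and polarizability α. Separated partners keep this stabilization, so both must be optimized in that field, giving

D(F) = E_ethanol(F) + E_water(F) − E_pair(F).

This depth, including deformation and reorientation, is the strength. Contact length and stiffness give only the minimum's position and curvature.

Hydrogen bonding softens the donor stretch, but the field alone shifts it too. Red shifts therefore corroborate qualitatively above roughly 0.5 V/Å and can mislead near it. That threshold is tentative here, so locate it using D.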